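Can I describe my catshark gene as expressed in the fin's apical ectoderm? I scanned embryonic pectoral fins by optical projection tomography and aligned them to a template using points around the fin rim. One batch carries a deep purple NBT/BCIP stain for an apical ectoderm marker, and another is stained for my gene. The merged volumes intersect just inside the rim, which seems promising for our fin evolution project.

Not yet. Heavy purple product hides the rim's autofluorescence, so your alignment has lost its guide there. Although you might expect the marker to be pushed off the surface, such signal tends to land in the underlying mesenchyme. A purely mesenchymal gene could therefore give your picture.

Try detecting the rim marker with a peroxidase conjugate and fluorescent tyramide, leaving out glutaraldehyde. The intersection may shrink, though evidence for this is slim. Even fluorescent maps cannot dependably distinguish adjoining layers, so section your stained fins and see whether the ectoderm itself contains your transcript.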